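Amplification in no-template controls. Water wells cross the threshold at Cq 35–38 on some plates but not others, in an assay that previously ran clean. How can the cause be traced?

The likeliest cause is low-level contamination with amplicon or positive control. Cq 35 to 38 usually represents only a few copies, so it appears in some wells by chance. Next come splashes from strong wells during loading or unsealing, then primer dimers if you use SYBR, or probe degradation.

Check the existing runs first. A melt peak or gel band matching the positive control indicates contamination, while a smaller product, usually melting lower, suggests dimers. With a probe, a true exponential curve points to contamination, and a slow linear rise to probe breakdown or baseline error. Also compare affected plates by operator, reagent lot and distance from strong positives.

Next, run 16 to 24 water wells with your current reagents and as many with entirely fresh ones, prepared in a clean area with different pipettes and no positives. If only the old set amplifies, discard those aliquots. If both do, suspect primer stocks, plastics or the workspace, and change one at a time. If neither does, repeat with your usual bench and positives to test handling.

Clean with fresh 10% bleach followed by water, use filter tips, load standards last and keep opened products away from setup. For dimers, use fresh primers at a lower concentration. Meanwhile, repeat any samples within about three cycles of the positive blanks.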